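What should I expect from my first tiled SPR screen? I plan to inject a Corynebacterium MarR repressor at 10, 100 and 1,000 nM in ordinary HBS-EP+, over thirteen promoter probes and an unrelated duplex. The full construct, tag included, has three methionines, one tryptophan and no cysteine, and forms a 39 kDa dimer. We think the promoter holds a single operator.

With a mass-based readout, I always ask whether the protein can become cross-linked, since enlarged particles can drown out sequence preference. In buffer lacking reductant, a MarR repressor with even one cysteine per monomer can give strong signals on all tiles, probably because disulfides join its dimers.

Such bridges need cysteine, and your construct has none, even in the tag. Methionine contains sulfur but cannot form disulfides.

If you are right about the operator, expect the probes containing it to rise above their neighbors and the unrelated duplex as concentration increases. Use HBS-EP+ as it comes, normalize the reference-subtracted responses to Rmax, and shorten the positive probes to find the site's boundaries.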